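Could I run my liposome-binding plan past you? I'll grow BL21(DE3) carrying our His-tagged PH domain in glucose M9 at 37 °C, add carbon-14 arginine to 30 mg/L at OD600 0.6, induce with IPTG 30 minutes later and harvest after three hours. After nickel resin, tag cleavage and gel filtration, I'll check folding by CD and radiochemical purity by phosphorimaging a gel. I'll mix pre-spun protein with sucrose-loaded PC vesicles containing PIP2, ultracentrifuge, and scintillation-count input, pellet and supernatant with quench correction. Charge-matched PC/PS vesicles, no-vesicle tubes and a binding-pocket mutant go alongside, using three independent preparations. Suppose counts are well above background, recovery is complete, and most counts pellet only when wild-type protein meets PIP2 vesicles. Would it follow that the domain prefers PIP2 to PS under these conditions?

Since everything is read out as radioactivity, I first ask whether the counts faithfully follow the protein. BL21(DE3) makes its own arginine, so the label could be diluted, although supplied arginine suppresses that synthesis. The cells can also turn arginine into polyamines or break it down and pass its carbon elsewhere. That would matter if I needed residue-specific labeling or calculated specific activity from the medium. Here I only need the fraction of one purified protein that pellets, and carbon-14 in any residue reports that equally well.

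Could labeled polyamines come along and bind acidic lipids themselves? Nickel purification and gel filtration should remove such small molecules, and the phosphorimage checks for other labeled proteins. More decisively, a contaminant is unlikely to carry most of the counts and then stop binding when the PH pocket is mutated. The isotope also leaves arginine's charge and shape unchanged, so it should not disturb contacts with the lipid headgroup.

Next I consider the spin. Aggregated protein would pellet, but pre-spinning and the no-vesicle tubes address that, while the mutant argues against nonspecific precipitation or trapped liquid. Sucrose and lipid could alter counting efficiency, which quench correction handles, and complete recovery argues against losses to the tube. I would not expect similarly loaded PS vesicles to sediment so differently that they conceal strong binding.

Finally, PIP2 concentrates its charge in one headgroup, and its effective charge depends on the buffer, so matching it with PS is approximate. Still, the PS vesicles present more anionic headgroups at similar overall charge, and binding depends on the pocket. That supports the stated preference, though it gives neither an affinity nor selectivity over other phosphoinositides, which you are not claiming.

I would go ahead as planned. With those results in three independent preparations, I would be quite confident that the domain prefers PIP2 to PS under these conditions, and I see little risk that the labeling or sedimentation has produced that pattern artificially.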